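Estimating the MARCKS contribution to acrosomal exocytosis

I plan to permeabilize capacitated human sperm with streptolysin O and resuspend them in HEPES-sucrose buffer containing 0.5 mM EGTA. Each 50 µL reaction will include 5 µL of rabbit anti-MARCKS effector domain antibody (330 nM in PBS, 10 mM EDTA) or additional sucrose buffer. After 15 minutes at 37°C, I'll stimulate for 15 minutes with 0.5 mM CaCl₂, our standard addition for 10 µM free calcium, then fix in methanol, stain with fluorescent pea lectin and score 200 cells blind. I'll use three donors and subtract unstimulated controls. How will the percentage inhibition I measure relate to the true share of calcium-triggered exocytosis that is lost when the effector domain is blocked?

At face value, the percentage inhibition estimates the share of exocytosis requiring the effector domain. That assumes the antibody addition does nothing else. Immunoglobulin at 33 nM is unlikely to matter much, but its buffer brings 1 mM EDTA into the antibody reactions alone. Together with the EGTA, that gives roughly 1.5 mM chelator against 0.5 mM calcium, so free calcium will be roughly 0.1 µM or less instead of 10 µM. Subtracting unstimulated controls cannot correct for a missing stimulus. Exchange the antibody into sucrose buffer and compare it with matched nonimmune IgG. As planned, you will probably see near-complete inhibition whatever MARCKS does, overstating any partial contribution.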